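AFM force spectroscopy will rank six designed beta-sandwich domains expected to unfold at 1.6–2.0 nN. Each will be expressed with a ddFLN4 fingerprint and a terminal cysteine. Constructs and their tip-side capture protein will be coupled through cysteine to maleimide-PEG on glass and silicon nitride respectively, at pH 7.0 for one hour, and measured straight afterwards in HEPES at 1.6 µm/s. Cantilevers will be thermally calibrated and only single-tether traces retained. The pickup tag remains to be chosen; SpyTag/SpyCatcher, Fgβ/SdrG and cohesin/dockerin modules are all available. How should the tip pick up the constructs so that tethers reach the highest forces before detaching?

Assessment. A tether fails at its weakest link, so the pickup tag and both anchors must all outlast unfolding at up to 2.0 nN. Cohesin/dockerin complexes generally release below 1 nN and are unsuitable. SpyTag/SpyCatcher is covalent, but each capture permanently consumes a tip-side molecule, which makes comparing six designs with one cantilever impractical. Fgβ/SdrG rebinds and can withstand slightly over 2 nN at this speed, provided both partners are loaded through their C-termini.

An unfolding peak near 2 nN need not belong to the design, however. Native SdrG carries B domains that are themselves beta-sandwiches of about that strength. The binding region, N2–N3, works without them, so this ambiguity disappears with the right fragment. Nonspecific adhesion is a lesser concern because ddFLN4 and the expected contour length increment identify genuine tethers. Calibration error largely cancels when the designs share a cantilever.

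The final detachment is harder to assign. A broken anchor drops the force to zero just as a released tag does, and both follow a perfectly good fingerprint. Every tether here contains two thiol–maleimide adducts. After one hour at pH 7.0, most will retain the closed succinimide ring, which can undergo thiol elimination and may fail under nanonewton loads. The hydrolysed, open form resists that reaction. Some rings may open during pulling, but early anchor failure remains a risk that could be mistaken for the limit of SdrG. It would preferentially remove high unfolding forces and compress the ranking of the strongest designs.

The tip should therefore carry SdrG N2–N3 through a C-terminal cysteine, picking up constructs arranged as N-terminal Fgβ, ddFLN4, design and C-terminal cysteine. As the one precaution, coupled tips and slides should spend several hours near pH 8.5 to promote ring opening before returning to HEPES, with the first preparation compared against an untreated one for pickup rate and detachment force. Confidence in the tag choice is high, while the size of the gain from hydrolysis is uncertain.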